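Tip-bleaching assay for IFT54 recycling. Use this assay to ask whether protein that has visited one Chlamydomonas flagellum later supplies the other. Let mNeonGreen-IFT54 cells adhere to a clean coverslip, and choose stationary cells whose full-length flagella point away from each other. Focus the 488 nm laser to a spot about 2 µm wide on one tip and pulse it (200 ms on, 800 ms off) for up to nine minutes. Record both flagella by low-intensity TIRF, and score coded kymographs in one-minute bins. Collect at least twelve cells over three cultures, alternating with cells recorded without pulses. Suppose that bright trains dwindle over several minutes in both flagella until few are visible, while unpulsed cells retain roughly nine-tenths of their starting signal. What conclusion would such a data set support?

The informative loss is in the flagellum that was never targeted, so consider whether light could have bleached it directly. Imaging costs unpulsed cells only about a tenth of their signal, far short of near disappearance. Those controls do not measure stray light from the pulses, but the geometry makes it an unlikely cause. The spot is 2 µm wide, while the cell body lies roughly 10 µm away and the opposite tip roughly 20 µm away, where scattered light should be a tiny fraction of the focal intensity.

Transport, by contrast, continually carries IFT54 into the spot. Trains travel the flagellum in seconds and their proteins linger briefly at the tip, so a pulse every second can darken much of what passes through. If each flagellum kept a separate supply, or used only fresh protein, the opposite one would stay bright.

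The data would therefore support recycling through a shared pool: IFT54 that has visited one flagellum returns to the cell body and is reused in both within minutes.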